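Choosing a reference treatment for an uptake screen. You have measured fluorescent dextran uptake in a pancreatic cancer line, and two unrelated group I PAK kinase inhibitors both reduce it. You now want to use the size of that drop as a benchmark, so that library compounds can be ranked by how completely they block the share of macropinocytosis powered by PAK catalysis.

Kinase-inhibited PAK still binds its partners, and in fibroblasts it appears to drive excess PI3K signalling. Unrelated inhibitors could therefore inflate your benchmark alike. Reports conflict, and phospho-AKT falls in some cancer lines, so examine phospho-AKT, cortactin rings and spreading in yours. Even if phospho-AKT drops, measure uptake under vehicle, PAK inhibition, PI3K inhibition and both, confirming that both targets are suppressed. Do not count any rescued uptake as requiring catalysis. Macropinocytosis often needs PI3K itself, so if PI3K inhibition alone blocks uptake, the test is uninformative and your benchmark remains unvalidated.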